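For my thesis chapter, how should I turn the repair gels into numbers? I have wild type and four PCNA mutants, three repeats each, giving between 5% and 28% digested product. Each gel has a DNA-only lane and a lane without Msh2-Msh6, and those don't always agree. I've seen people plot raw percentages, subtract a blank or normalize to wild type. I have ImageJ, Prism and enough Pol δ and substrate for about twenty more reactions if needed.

Plot raw percent digested with both controls alongside, and don't subtract the lane without Msh2-Msh6. Msh2-Msh6 can suppress Pol δ strand displacement by binding PCNA, so that lane may overestimate background. DNA-only just checks the substrate, so the two needn't agree.

1. In ImageJ, measure peak areas from unsaturated TIFFs with a consistent baseline.
2. Divide the summed product bands by product plus uncut DNA, and multiply by 100.
3. Plot all three repeats with mean and SD, giving percent of wild type in the text.
4. In Prism, run repeated-measures ANOVA matched by experiment, with Dunnett's test against wild type, on the unnormalized values.

Spend the spare reactions on wild type and your weakest mutant, three times each: complete, without Pol δ, and with mispair-binding-defective Msh2-Msh6(F337A) if available. F337A still suppresses displacement, so it tests mispair dependence. Omitting Pol δ reveals unrepaired DNA cut after Mlh1-Pms1 nicking, notably with PstI and +T. Subtract that blank from its matched reaction, keeping negative values and reporting both raw numbers.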